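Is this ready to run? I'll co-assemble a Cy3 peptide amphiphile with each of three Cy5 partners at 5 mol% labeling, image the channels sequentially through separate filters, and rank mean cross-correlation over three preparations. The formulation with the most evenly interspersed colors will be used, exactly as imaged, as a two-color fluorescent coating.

Bleed-through would be most people's concern, but sequential imaging through separate filters addresses it.

Your plan does resemble a risky one, since attached groups can change how molecules associate. That misleads when the modified molecule represents an unmodified one. With these amphiphiles, swapping Cy3 and Cy5 can shift the mean and distribution of cross-correlation, probably by perturbing packing, so one assignment can't rank the bare peptides.

You have no bare peptides to make claims about, though. Your product is the labeled fiber, and whatever the dyes do belongs in the measurement. Go ahead with your single assignment. Calculate zero-shift normalized cross-correlation for each fiber, compare formulations across your three preparations, and take the highest if its lead exceeds the replicate error.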